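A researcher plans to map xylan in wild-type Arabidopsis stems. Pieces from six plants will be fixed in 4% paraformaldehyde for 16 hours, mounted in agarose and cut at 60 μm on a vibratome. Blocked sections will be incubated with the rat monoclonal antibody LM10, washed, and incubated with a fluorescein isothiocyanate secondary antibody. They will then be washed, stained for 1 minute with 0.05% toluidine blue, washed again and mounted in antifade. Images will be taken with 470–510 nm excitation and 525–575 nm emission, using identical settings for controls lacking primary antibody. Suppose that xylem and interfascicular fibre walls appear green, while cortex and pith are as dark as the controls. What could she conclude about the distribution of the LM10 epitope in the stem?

The obvious reading is that the LM10 epitope, found on unsubstituted or lightly substituted xylan, is concentrated in the secondary walls of xylem and interfascicular fibres. Lignified walls can fluoresce on their own, but signal above the identically imaged no-primary controls reflects LM10 binding.

Toluidine blue could complicate this, because it is there to suppress autofluorescence and can also absorb some fluorescein emission. Might the cortex and pith be labelled but quenched? The dye would have to extinguish their signal all the way to control levels while leaving clear fluorescence in neighbouring walls that also take up the stain. It does bind pectin-rich and lignified walls differently, so dimming need not be perfectly even, but one minute at 0.05% followed by washing is a light counterstain, unlikely to erase substantial labelling. The green xylem and fibres show that fluorescein survives the treatment in these very sections. The pattern also fits wall composition, since Arabidopsis secondary walls are rich in glucuronoxylan, whereas the primary walls of cortex and pith contain little xylan.

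The straightforward reading therefore holds. She can conclude that the LM10 epitope is localised to the walls of xylem and interfascicular fibres and is not detectable in cortex or pith.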